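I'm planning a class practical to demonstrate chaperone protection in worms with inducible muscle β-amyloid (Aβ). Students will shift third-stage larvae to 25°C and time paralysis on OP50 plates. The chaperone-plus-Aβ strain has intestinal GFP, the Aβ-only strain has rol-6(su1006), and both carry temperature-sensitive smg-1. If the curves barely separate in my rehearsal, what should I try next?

Look first at how the strains are tagged. When two groups differ in their tags as well as in the factor of interest, you see the net result of both, and one can cancel the other.

Your control is a Roller. You might expect its awkward movement to hasten paralysis, but Rollers actually paralyze later than intestinal GFP strains with the same construct. The reason isn't known. A late control could sit right on top of a protected GFP strain, and your students would conclude that the chaperone does nothing.

So replace the control with a strain carrying the same Aβ construct, Pmtl-2::GFP and the same smg-1 background. Rehearse again, scoring every two hours from 12 hours after the shift, because a Roller timetable may miss the onset. Then schedule the class around the decline of those two GFP strains.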